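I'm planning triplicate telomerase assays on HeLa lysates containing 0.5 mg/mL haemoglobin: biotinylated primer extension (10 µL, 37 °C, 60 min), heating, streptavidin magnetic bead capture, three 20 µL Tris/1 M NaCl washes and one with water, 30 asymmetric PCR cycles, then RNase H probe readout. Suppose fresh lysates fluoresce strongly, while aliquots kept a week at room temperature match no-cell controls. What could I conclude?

Your signal requires telomerase to add repeats to the biotinylated primer, and PCR to amplify the captured product. A background reading could therefore mean either that no extension occurred or that amplification failed. Since haemoglobin can inhibit PCR, it is worth estimating how much would get that far.

The 10 µL extension contains at most about 5 µg of haemoglobin. If roughly 1 to 2 µL of liquid remains with the beads at each step, four 20 µL washes dilute soluble material by around ten thousandfold or more. That leaves something like a nanomolar concentration at most, far below inhibitory levels. Some heated protein might stick to the beads, but the fresh lysates contain the same haemoglobin, go through the same heating and washes, and fluoresce strongly. Storage can oxidise haemoglobin, but it adds no haem, so carryover is not a credible reason for a strong signal to disappear completely.

Loss of the enzyme's activity, on the other hand, is just what you would expect. Telomerase needs both its catalytic protein and an intact RNA template, and a week at room temperature in crude lysate exposes them to proteases, RNases and unfolding.

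You could conclude that the fresh HeLa lysates contain active telomerase, which your assay detects in the presence of 0.5 mg/mL haemoglobin, and that a week at room temperature reduces that activity to below the detection limit.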